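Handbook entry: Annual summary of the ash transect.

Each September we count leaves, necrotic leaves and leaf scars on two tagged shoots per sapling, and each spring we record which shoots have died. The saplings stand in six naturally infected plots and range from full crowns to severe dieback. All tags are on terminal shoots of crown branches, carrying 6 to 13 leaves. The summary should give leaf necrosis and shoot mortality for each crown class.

Shoot scores can understate ash dieback when they include very vigorous shoots, usually collar sprouts with over 20 leaves, which may stay healthy on badly damaged trees. Our shoots are all branch terminals with 13 leaves at most, so the ordinary summary applies.

1. Keep all shoots in one analysis, because they are comparable in origin and vigour.
2. Enter survival as missing where a shoot was killed by girdling below the year's growth, because the infection may not have come through its own leaves.
3. For each crown class, divide necrotic leaves by leaves counted, and dead shoots by shoots with a valid spring score. Give both figures, because similar leaf damage can accompany very different mortality.
4. Compare classes using binomial models with tree and plot-by-year random effects, because shoots sharing a tree or a plot and season are not independent.
5. Report the results as damage to ordinary shoots. Draw no conclusions about transmission, because these scores say little about spore production.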